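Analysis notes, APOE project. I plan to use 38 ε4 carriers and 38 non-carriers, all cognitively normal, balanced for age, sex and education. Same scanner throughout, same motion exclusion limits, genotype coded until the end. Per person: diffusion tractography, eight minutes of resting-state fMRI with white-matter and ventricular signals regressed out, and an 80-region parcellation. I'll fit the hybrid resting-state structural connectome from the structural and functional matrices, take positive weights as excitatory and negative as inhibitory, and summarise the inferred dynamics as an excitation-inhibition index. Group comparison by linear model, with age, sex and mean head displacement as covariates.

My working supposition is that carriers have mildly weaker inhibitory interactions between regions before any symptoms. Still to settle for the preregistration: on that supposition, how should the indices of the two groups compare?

Prediction: carriers should have a modestly higher mean excitation-inhibition index than non-carriers, with considerable overlap between individuals. Define the index as excitatory over inhibitory strength so that the direction is unambiguous.

Weaker inhibitory interactions should appear in the fit as smaller or fewer negative weights. With positive weights roughly unchanged, the denominator shrinks and the balance moves towards excitation.

Could head motion mask or reverse this? It alters functional correlations, but would need to differ systematically by genotype and survive adjustment. Both groups are cognitively normal, balanced for age and held to the same motion limits, and displacement is in the model, so there is little reason to expect that.

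With 38 per group, power is roughly 80% for a difference of 0.65 standard deviations at a two-sided 5% level, so a mild shift could be real yet miss significance. I'll report the adjusted difference with its confidence interval.

Preregistration wording: "ε4 carriers will show a higher excitation-inhibition index than non-carriers, adjusting for age, sex and mean head displacement."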